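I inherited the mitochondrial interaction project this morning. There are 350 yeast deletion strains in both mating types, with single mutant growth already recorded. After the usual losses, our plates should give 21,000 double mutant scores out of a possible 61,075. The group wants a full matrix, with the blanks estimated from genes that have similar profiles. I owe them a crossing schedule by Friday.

My instinct is to sprinkle crosses everywhere, but how would I then recognize similar genes? At 34% coverage, two genes would have only about 350 × 0.34² ≈ 40 partners in common, probably making neighbor selection noisy.

With over half missing, I'll draw 64 random reference genes and complete their profiles. That costs 64 × 286 + 64 × 63/2 = 20,320 scores and gives everyone the same 64 partners. The spare 680 go to random nonreference pairs, withheld from all calculations until validation.

Support for this is mixed, so first I'll look for a comparable dense map and mask it repeatedly under both schedules.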